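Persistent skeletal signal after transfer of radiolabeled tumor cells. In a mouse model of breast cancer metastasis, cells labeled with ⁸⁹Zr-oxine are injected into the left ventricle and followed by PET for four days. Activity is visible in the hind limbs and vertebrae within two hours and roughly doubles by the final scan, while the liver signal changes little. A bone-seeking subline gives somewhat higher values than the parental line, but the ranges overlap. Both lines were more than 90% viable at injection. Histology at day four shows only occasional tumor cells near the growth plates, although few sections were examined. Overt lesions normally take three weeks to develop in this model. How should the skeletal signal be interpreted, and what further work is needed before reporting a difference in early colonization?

The rising skeletal signal is most likely dominated by ⁸⁹Zr released from dead or dying cells, and it does not yet demonstrate a difference in colonization. Most injected tumor cells die within days, whatever their initial viability, and released zirconium binds bone mineral, especially near growth plates. Proliferation cannot explain the doubling, because division only shares out the existing label. A stable liver signal does not exclude release from other tissues.

The two-hour signal may include real cell arrest in marrow, along with unbound tracer from the injection. Later redistribution of live cells is possible, but is unlikely to explain much of the rise. Sparse histology is expected at this stage and settles little.

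The quickest check is to flush or spin the marrow from hind limb bones at two hours and four days, then count the marrow cell pellet, supernatant and bone separately. Activity accumulating in the bone fraction supports mineral uptake, although endosteal tumor cells can remain behind.

Before reporting a difference, I would do the following:

- Compare label retention and survival in both lines over four days in culture, at matched activity per cell, since a leakier line could appear more bone-seeking.
- Repeat the imaging with and without deferoxamine, which gets most released zirconium excreted before it binds bone. Give 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily until the last scan. True homing should survive chelation, although some background and label in debris may remain. Check that the drug does not strip label from either line or alter colonization by depleting iron.
- Image controls given lysed labeled cells or a weakly bound form such as ⁸⁹Zr-oxalate, also with and without deferoxamine, to establish the pattern produced without live cells.
- Count tumor cells independently, using flow cytometry for a fluorescent reporter or tumor-specific qPCR on crushed, digested bones. Spike known cell numbers into naive samples to establish the detection limit.
- Confirm left ventricular delivery by ultrasound or immediate imaging, match the mice for age, and size the groups from the observed variance, treating each mouse as one replicate.
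- Follow a parallel cohort to three weeks, including unlabeled cells, to relate early counts to lesions and detect radiotoxicity.

If cells are too rare for flow, use systematic serial sections with cytokeratin staining. Until an independent assay agrees, report the result as skeletal ⁸⁹Zr activity.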